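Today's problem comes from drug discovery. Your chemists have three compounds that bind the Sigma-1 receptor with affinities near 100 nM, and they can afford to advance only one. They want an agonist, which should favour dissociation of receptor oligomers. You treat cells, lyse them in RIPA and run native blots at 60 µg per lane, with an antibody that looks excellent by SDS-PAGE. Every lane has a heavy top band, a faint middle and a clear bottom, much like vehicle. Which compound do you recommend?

A native blot records whatever survives extraction and then binds your antibody. Because proteins retain folds and partners, the antibody meets surfaces it never encountered on SDS-PAGE. At this load of RIPA lysate, a heavy top band can appear in cells with no receptor at all. So treat yours as probably background. Count it, and you add a large constant that makes all three compounds look alike.

Before choosing anything, find out which signal is receptor. Put knockout and wild-type lysates on one native gel, and keep only what the knockout loses. That is your most important control. Next, try 25 µg alongside 60. The top should recede, though fading by itself settles nothing. Stay with the larger amount only if the regions remain distinct. Then expose intact cells to the antagonist BD-1047, at 2 µM for three hours, and look for signal climbing from bottom to middle.

If those checks agree, call the top non-specific, the middle oligomers, O, and the bottom protomers, P, remembering that P may contain dimers. Work out O/(O+P) and P/(O+P) lane by lane. Don't borrow a denominator from a denaturing blot, since the antibody may react differently there.

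Now, why might an agonist still look inactive? In RIPA with 0.1% SDS, most receptor already runs as protomer. You have to give it oligomers to oppose. Find a low antagonist dose that stabilises them, perhaps 0.05 µM, and co-incubate with increasing amounts of each candidate. You may need a hundred- to thousandfold excess. Compare against antagonist alone, with PRE-084 as your positive control.

Recommend a compound that reproducibly lowers the oligomer fraction and also passes a functional assay, because high doses of greasy molecules can disturb membranes. And remember that this approach has a slim evidence base, so rerun the knockout when conditions change. Gentler detergents may retain real large complexes, and your fractions reveal neither subunit counts nor proportions inside living cells.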